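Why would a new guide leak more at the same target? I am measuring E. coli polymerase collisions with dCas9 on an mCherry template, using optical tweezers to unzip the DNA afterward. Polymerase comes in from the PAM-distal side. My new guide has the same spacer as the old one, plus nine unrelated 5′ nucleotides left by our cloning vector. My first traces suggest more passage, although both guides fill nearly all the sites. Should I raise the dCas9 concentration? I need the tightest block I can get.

Remove those nine nucleotides, or replace them with a six- or seven-nucleotide inverted repeat that pairs with the displaced DNA strand.

Polymerase from your direction rezips the bubble and displaces the guide from its 5′ end. An unpaired tail weakens the block, probably by helping that peeling start. More dCas9 won't prevent eviction from sites that are already full. A paired repeat instead bridges the bubble, and can cut read-through to roughly a tenth. The tail evidence is thin and only in vitro, so test yours:

1. Prepare plain, tailed and bridging guides with the same spacer.
2. Run a pilot, expecting the tailed guide to leak most. For 80% power at two-sided 5% significance, you need about 100 collisions per guide to distinguish 40% from 60%, or 390 to distinguish 40% from 50%. Use several chambers.
3. Stall polymerase, bind dCas9, wash, chase, quench and unzip. Fix the chase time and GreB level, since GreB raises passage considerably.
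4. In each chamber, measure starting fractions with both proteins (B), polymerase only (A), dCas9 only (C) and neither (N). Separately measure spontaneous loss probabilities for polymerase (r) and for dCas9 with each guide (d).
5. After the chase, measure U, the fraction with polymerase over 60 base pairs upstream of the target, and F, the fraction bare or with polymerase downstream. Count polymerases that evict dCas9 but stall as removal without read-through.
6. Correct for apparent passage without a collision:

   c = 1 − U/[(A + B)(1 − r)]

   q = c(1 − r) + r

   Read-through = (F − N − Bqd − Aq − Cd)/[Bc(1 − r)(1 − d)]

7. Check that bulk run-off assays agree and that PAM-proximal read-through stays near zero. The bridging guide should also eliminate the PAM-distal force dip in most traces.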